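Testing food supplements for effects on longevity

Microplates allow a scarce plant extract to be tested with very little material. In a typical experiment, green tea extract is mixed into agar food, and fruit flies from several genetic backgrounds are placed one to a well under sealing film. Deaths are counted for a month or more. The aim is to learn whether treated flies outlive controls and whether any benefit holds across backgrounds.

Move all groups to fresh 96-well plates every 2–3 days, sealing the food only after it has cooled and its surface has dried. Although the food would last a week, condensation accumulates and appears to kill susceptible strains, confounding comparisons across backgrounds. Choosing larger wells to slow drying does not help and may harm ageing flies. The evidence is limited, and water is only the suspected cause. Before adopting weekly changes, test both schedules against vials for the full duration in every strain and sex, and follow the most sensitive group's needs.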